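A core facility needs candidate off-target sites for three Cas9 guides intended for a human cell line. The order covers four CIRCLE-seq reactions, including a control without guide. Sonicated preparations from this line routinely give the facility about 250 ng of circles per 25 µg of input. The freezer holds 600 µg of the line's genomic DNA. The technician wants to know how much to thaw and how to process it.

Most people would sonicate 25 µg per reaction, and following the DNA through the preparation shows that this is right here.

Begin with an input mass M. Suppose each fragment end independently receives an adapter with probability p. Only fragments capped at both ends survive the exonucleases, leaving M × p². Let c be the fraction retained through circularization and all cleanups. Circle mass is then M × p² × c, and recovery is R = p² × c. You can measure R directly as circle mass divided by input mass. Since each reaction consumes 250 ng, n reactions require an input of 250 ng × n / R.

The square means that poor ligation is costly, which is a plausible but untested reason why sonication sometimes yields very little. When the required input exceeds the supply, as it can with a biopsy, enzymatic fragmentation is worth trying before collecting more material.

Here R is 0.01 and n is 4, so the requirement is 100 µg. The facility has six times that amount, and its sonication already delivers enough circles. There is no shortage to fix, so the technician proceeds as usual.

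1. Thaw 100 µg and sonicate it to an average of 300 bp.
2. Repair the ends, A-tail them and ligate the uracil-containing stem-loop adapter.
3. Digest incompletely ligated fragments with lambda exonuclease and exonuclease I.
4. Treat with USER enzyme and polynucleotide kinase, then circularize at 5 ng/µL.
5. Clear linear DNA with Plasmid-Safe DNase and quantify the circles.
6. Cleave 250 ng in 100 µL with Cas9 and guide at 90 nM each, leaving the guide out of the control.
7. Prepare and sequence the libraries, checking that each intended target ranks near the top and each consensus fits its guide and PAM.
8. Test candidates by amplicon sequencing of edited and wild-type cells.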